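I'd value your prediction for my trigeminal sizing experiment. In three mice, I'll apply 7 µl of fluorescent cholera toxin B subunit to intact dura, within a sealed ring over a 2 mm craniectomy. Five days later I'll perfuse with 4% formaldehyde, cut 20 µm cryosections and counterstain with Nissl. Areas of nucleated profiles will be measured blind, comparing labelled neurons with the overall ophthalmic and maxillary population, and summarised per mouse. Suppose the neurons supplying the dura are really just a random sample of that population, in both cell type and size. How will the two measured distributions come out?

Imagine that you finish with clean labelling, no leakage and three mice in agreement, yet reach the wrong conclusion about size. The step that none of your safeguards examines is tracer uptake. Nissl stains essentially every neuron, whereas cholera toxin B enters by binding GM1 ganglioside. In uninjured somatic sensory nerves, it preferentially labels medium and large neurons with myelinated axons and under-represents small C-fibre neurons.

That preference is not absolute. Some small neurons take it up, particularly among visceral afferents or after nerve injury, but I would not expect a craniectomy with intact dura to abolish the bias. Small neurons make up much of the trigeminal population, so even moderate selectivity matters. As a rough illustration, if half the dural neurons are small and they label at a third of the efficiency of the others, they will make up only a quarter of your labelled sample. Selectivity of that order is quite plausible.

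Sectioning also favours larger cells, since their nuclei appear in more sections. However, you apply the same nucleated-profile rule to both populations, so this should not separate two otherwise identical distributions, provided you draw all outlines in the Nissl channel.

I therefore expect the labelled distribution to be shifted towards larger areas, with a higher median and too few small profiles, even though dural neurons are truly a random sample. The shift will probably recur in each mouse and could easily be mistaken for a specialisation of dural afferents. To test the size question, use a less selective tracer such as Fluoro-Gold or Fast Blue in the same sealed ring. Co-applying it with cholera toxin B in some animals would show which neurons are being missed, and NF200 staining would help confirm enrichment for myelinated cells.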